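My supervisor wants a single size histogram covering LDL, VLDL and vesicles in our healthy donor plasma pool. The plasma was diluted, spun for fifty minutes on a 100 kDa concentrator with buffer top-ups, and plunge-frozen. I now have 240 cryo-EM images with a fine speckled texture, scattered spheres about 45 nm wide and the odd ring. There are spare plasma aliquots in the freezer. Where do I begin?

A histogram of everything visible would skew large. That speckle is probably protein, which survives washing on this filter and obscures LDL despite its abundance. The grids are still usable. I will size the filled VLDL spheres, record bilayer vesicles separately and label 18–25 nm candidates putative. A 35 nm size exclusion column would clear the background but deplete LDL, so LDL sizing needs NMR or a pilot density isolation. Masking is only qualitatively established, so I will check by comparing equal amounts of purified LDL in buffer and in retentate.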